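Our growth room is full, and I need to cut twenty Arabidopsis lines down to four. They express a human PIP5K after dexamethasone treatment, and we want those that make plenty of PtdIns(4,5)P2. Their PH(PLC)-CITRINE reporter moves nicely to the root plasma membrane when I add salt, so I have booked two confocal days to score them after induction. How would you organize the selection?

The usual screen scores membrane recruitment, but this reporter can remain cytosolic in roots despite a huge kinase-driven increase, so you could throw away excellent lines. Its salt response does not prove that it detects the kinase's product. Instead, label all twenty lines and the parent with ³²P-orthophosphate, induced and mock, in triplicate, and quantify the lipids after thin-layer chromatography. Choose lines with parent-like baselines whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response. Use the confocal for supporting evidence, namely a PtdIns4P sensor leaving the plasma membrane.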